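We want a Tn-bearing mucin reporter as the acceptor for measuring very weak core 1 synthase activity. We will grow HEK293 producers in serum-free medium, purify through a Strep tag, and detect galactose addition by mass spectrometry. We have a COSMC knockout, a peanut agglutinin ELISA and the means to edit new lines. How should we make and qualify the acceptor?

Contaminating serum glycoproteins would be the usual concern, but your medium excludes them. More important is that the line at hand suppresses a reaction without removing the gene responsible. Suppression tends to leave a remainder, which matters when the signal you want is itself small. In retina, drugs meant to stop rod and cone signalling can let some through, probably by incomplete receptor block, and that response can be mistaken for another pathway's.

Without the chaperone COSMC, some C1GALT1 synthase may still fold. Your acceptor could then arrive already carrying product, which you would credit to the enzyme under test.

COSMC-knockout material can contain minor core 1 that escapes the ELISA yet shows up by mass spectrometry. Reports conflict, so examine any batch directly. Because you need it absent, knock out C1GALT1 itself. Then desialylate the acceptor and, before any synthase reaction, qualify it with a search allowing both Tn (+203.0794 Da) and Hex1HexNAc1 (+365.1322 Da) on serine and threonine, and inspect the spectra for unexplained steps of 162.0528 Da before accepting it.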